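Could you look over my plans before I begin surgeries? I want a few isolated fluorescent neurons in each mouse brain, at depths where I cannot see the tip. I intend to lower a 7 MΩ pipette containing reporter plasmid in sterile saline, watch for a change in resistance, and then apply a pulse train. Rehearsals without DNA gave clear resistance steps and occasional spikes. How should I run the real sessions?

Resistance steps arise when membrane obstructs the tip, and spikes appear when that membrane belongs to an active neuron. Saline supports both signals, yet in mouse brain it can leave you with no labelled cells at all. Your rehearsals therefore cannot validate it.

Replace it with 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Include fluorescent dye and 50–300 ng/µl plasmid, and filter the mixture.

Search at 15 mbar and 2 µm per second, halting once consecutive steps bring resistance 8–10% above baseline. Let the pressure off without sucking. If a minute or two passes without firing, try single 2–5 ms injections of 10–200 nA, and move on unless spikes follow. Give confirmed neurons roughly −12 V in 0.5–2 ms pulses at 50 Hz for a second.

This advice rests on one laboratory's cortical work, so examine two or three brains at 4–7 days before booking more.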